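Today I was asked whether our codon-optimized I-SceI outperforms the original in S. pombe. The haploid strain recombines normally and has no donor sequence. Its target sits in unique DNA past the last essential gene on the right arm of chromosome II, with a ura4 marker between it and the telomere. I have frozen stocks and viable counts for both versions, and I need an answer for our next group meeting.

Those counts cannot settle it. Cut cells can lose this tip, degrade some 20 kb inward and gain a new end by recombining at a repeat, so nearly all may live. I will score ura4 loss instead. I will induce briefly with uracil present, recover colonies on noninducing medium with uracil, and replica-plate without uracil. The better enzyme should give the larger marker-negative fraction after subtracting uninduced background. PCR must confirm loss, since silencing can mimic it. This ranking is unvalidated, so I will check it against early cutting on a Southern blot.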